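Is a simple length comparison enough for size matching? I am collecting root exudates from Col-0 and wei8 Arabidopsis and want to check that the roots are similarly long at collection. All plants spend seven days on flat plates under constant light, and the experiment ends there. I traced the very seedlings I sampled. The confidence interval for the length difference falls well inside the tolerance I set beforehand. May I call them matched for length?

Comparing lengths on flat, illuminated plates is the usual check, and its weakness is that it can miss a mild auxin defect. That matters when you are asking whether a mutation can impair roots, for which you would use upright plates with three dark days before four light ones. You only need to know the lengths of the plants you sampled, and you measured exactly those plants. Your comparison therefore answers the question. Call them matched for length at collection, and give the interval along with the growth conditions.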